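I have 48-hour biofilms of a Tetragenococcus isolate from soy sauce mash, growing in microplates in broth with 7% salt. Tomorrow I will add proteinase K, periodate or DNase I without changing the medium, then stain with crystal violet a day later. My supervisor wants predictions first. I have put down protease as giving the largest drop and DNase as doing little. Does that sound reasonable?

Allow for the reverse. Protease and periodate can increase staining, possibly because loosened cells stay attached and take up more dye. DNase may give the only drop, since DNA can support a two-day-old lactic acid bacterial biofilm and the enzyme can work in salty spent medium. The evidence is thin, so test your strain.

Divide each blank-corrected reading by that of a control in the reagent's complete buffer, and test both directions. Check increases against attached cell counts. If DNase changes nothing, verify its activity in your broth.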